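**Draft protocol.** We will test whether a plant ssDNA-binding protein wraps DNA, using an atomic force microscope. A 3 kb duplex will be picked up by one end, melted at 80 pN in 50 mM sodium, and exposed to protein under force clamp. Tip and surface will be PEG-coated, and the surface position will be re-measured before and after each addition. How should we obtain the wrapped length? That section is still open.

**Comments.** Drift is the usual concern, but re-measuring the surface accounts for it. Less obvious is that the clamp fixes only the total force, while the sample contains an unloaded chain beside the loaded one. Link two such chains and each bears half as much, so the pair retracts.

Here the unloaded chain is any peeled complement still attached. In optical tweezers, protein can shorten melted DNA well beyond true compaction, probably through such links. Whether this protein makes them is unknown, but they would inflate the wrapped length, or suggest wrapping where there is none. Since sharing the load can by itself remove about 0.05 nm/nt, around 150 nm here, complete the protocol as follows.

1. Fit bare ssDNA in this buffer to the extensible freely jointed chain, and calculate x(80) − x(40).
2. Treat shortening near that value as likely coupling, and anything smaller as possibly partial coupling.
3. Repeat with a single strand anchored to both tip and surface, its complement digested, and confirm similar occupancy.
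4. Estimate wrapping only from that strand, at several forces between 10 and 80 pN.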